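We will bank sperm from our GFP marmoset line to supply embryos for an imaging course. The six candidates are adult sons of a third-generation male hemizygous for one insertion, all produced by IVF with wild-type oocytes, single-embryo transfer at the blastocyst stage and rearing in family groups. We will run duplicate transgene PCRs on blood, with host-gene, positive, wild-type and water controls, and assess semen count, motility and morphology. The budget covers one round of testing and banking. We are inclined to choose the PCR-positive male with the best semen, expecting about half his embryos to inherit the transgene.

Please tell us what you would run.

My first concern on seeing blood PCR in marmosets was chimerism. Littermates commonly exchange blood-forming cells through their shared placental circulation, so a wild-type male can test positive because of a transgenic twin and then transmit little or nothing. Your candidates, however, came from single-embryo transfers, which should leave no genetically different twin to supply those cells. Being reared with siblings cannot create chimerism, so I see no reason to add sperm genotyping on that account.

Mosaicism would be a real worry in a founder, but these males inherited the insertion at fertilization, several generations on. A positive son should be hemizygous throughout, including his germline, and a single insertion should pass to about half his sperm. Sex linkage does not create a hidden trap either. An X-linked insertion in the father would leave all six sons negative, which your test would reveal, while a Y-linked one would still reach about half the embryos. With an autosomal insertion, the chance of having no carrier among six is only one in 64.

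Your duplicates and controls cover the ordinary risks of contamination and failed amplification. PCR does not establish brightness, and a paternally supplied transgene will only become visible after the embryo starts expressing it. That timing is chiefly a property of your established line, though, and nothing here suggests silencing or a difference among brothers. Fresh semen quality also predicts freezing survival imperfectly, but it remains a reasonable basis for choosing within one round.

I would run exactly what you propose: duplicate blood PCRs with the listed controls, followed by semen assessment and banking from the best positive male. About half his embryos should inherit the transgene, with the usual chance variation in small batches.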